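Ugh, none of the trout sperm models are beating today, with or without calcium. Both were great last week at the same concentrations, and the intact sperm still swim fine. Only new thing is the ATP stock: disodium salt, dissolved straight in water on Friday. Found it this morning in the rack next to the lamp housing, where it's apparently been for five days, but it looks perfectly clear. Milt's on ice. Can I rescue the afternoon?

Very probably, yes. Make fresh ATP and bin Friday's stock. Disodium ATP in water is acidic, and five warm days encourage hydrolysis with no change in appearance. The acid may also be pulling down your buffer's pH.

- Dissolve about 60 mg of ATP in 0.7 mL of cold water, bring it to about pH 7 with 1 M NaOH, and make up to 1 mL for roughly 100 mM. Indicator paper is good enough.
- Remake every solution that received the old stock and check the final pH, which also affects free calcium in EGTA buffers.
- Demembranate a fresh portion of milt and test it in whichever condition worked best last week. You should know within about half an hour.

If nothing beats, check that magnesium, DTT and cAMP went in as usual, particularly the cAMP, which trout models normally need. Then remake the Triton solution, since sperm that keep their membranes will sit still in a high-potassium buffer. If that fails too, borrow ATP from a neighbour in case the powder is at fault.

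The milt should last the afternoon if you keep it undiluted on ice, in a shallow layer with air above it and away from meltwater. Once you're running, freeze the remaining ATP in single-use aliquots at −20 °C.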